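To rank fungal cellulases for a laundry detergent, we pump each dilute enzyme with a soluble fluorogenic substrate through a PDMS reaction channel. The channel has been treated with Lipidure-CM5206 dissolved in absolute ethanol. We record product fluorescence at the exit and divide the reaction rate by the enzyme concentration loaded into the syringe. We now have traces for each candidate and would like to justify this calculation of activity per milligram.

With excess substrate, product concentration is P = k × E × t, where k is specific activity, E is dissolved enzyme concentration and t is residence time. Suppose the walls remove a fraction f of the loaded enzyme and the bound enzyme is inactive. Dividing by the syringe concentration then yields

apparent k = k × (1 − f).

Since f varies between proteins, a sticky enzyme can pass for a slow one. Your calculation requires f to be near zero.

Your treatment does not ensure that. PDMS given Lipidure in pure ethanol can remain about as sticky as it began. Lasting protection requires the polymer to grip the rubber, and a swelling solvent offers a way: chains enter the expanded surface and are caught as it contracts. This is the likely, though unproven, reason that coating from chloroform-rich solvent works and tolerates both ethanol cleaning and heat sterilisation.

The procedure follows from this reasoning.

1. Complete plasma bonding first.
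2. Under a fume hood, combine 2 mL absolute ethanol with 18 mL chloroform. For 0.5 wt%, add 28.4 g × 0.005/0.995, or about 143 mg, of polymer.
3. Load and drain the channel using glass and PTFE, because chloroform attacks polystyrene and acrylic. Use a sacrificial device to find a brief contact time that causes no distortion or delamination.
4. Let the solvent escape until the chip regains its dimensions and stops losing mass. Sterilise it and flush with buffer.
5. Perfuse untreated, ethanol-treated and newly coated channels with medium containing 0.2 mg/mL FITC-BSA for three hours, rinse with water and take matched confocal images.
6. Divide each background-subtracted coated signal by the background-subtracted untreated signal. A ratio near one means no protection.

The sparse evidence supplies no value of f for cellulases. Determine it for each candidate as 1 − outlet/inlet enzyme concentration, at assay strength, before ranking them.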